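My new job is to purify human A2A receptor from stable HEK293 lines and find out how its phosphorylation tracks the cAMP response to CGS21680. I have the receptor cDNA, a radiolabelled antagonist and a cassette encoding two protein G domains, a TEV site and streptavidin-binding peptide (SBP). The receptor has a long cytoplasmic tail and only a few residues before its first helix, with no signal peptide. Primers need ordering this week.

The tail looks roomy, but Gs and the kinases work on that side of the membrane. With this cassette there, I should expect to need about twenty times more agonist for a half-maximal response, probably through poorer coupling. My antagonist would bind normally and give no warning. The short N-terminus does tolerate the cassette, so that is where it goes.

I will assemble promoter, Kozak sequence and start codon, both protein G domains, TEV site, SBP and the complete receptor with its own stop codon.

Next I need about three clones and untagged controls of similar Bmax, since spare receptors can mask weak coupling. I will run whole CGS21680 curves, because a saturating dose could hide a shift. A line passes if EC50(tagged)/EC50(untagged) is within clonal scatter of one and its maximum is comparable.

Only then will I solubilise in dodecyl maltoside and run IgG capture, TEV release, streptavidin capture and biotin elution, with untransfected cells alongside. I must also measure surface expression, as immature receptor will copurify, and remember that normal cAMP does not prove normal phosphorylation.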